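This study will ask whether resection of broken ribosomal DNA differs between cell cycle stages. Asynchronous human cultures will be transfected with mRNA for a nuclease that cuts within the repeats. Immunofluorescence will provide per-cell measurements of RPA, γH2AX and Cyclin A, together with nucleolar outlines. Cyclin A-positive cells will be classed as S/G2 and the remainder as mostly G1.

We will make the primary comparison at 2 hours, within a series fixed at 0, 1, 2, 4 and 6 hours. A lone late endpoint could conceal dependence, because G1 cells can start acquiring RPA at approximately 4 hours. Since these timings rest on limited cell types, we will move the comparison if necessary to the earliest sample with clear damage in both classes and S/G2 RPA above background.

**Outcome.** We will plot the proportion of damaged cells that are RPA-positive for each class and time. Foci within or bordering nucleoli will count, and inactive nuclease will define the cutoff. Caps alone will not qualify.

**Controls.** Early γH2AX must be comparable between classes. The RPA signal must decline under MRE11 inhibition and be accompanied by RPA2 Ser4/Ser8 phosphorylation.

**Interpretation.** Early separation followed by convergence will be reported as stage-dependent prompt resection, with G1 resection arising after extended nuclease exposure. We will not assign the latter to break persistence, since this design cannot rule out intrinsically slower processing in G1.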